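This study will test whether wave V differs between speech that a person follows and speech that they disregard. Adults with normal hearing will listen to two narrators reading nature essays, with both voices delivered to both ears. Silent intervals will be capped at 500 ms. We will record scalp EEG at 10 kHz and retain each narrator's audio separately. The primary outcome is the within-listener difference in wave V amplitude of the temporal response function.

The natural first choice would be to balance narrators, deconvolve the whole recording, and compare peaks. However, essays from one narrator can evoke unequal responses, and even capped pauses evoke attention-dependent cortical responses that deconvolution spreads across zero lag, mimicking a brainstem effect.

Each essay will therefore be both attended and ignored, in counterbalanced order. After causal 30–2000 Hz first-order Butterworth filtering, epoching, and clock drift correction, we will zero the EEG wherever either narrator is silent for over 490 ms. Filtering alone cannot be trusted to remove the shift. Timing will be preserved and the zeroed fraction reported.

Both conditions will use this masked EEG in `TRF = IFFT[Σ b·conj(X)·Y / mean(|X|²)]`, summed and averaged over trials. X is the spectrum of summed modeled auditory nerve rates, Y is the EEG spectrum, and b is inverse EEG variance, normalized to sum to one. We will add the model's latency.

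Evidence on the shift is thin, so we will inspect long negative lags with and without masking, comparing the 4–9 ms maxima only when baselines agree.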